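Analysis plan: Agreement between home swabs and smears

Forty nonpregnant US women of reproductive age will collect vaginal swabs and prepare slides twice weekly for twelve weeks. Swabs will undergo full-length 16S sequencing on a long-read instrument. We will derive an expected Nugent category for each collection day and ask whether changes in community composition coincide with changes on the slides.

Expected categories will follow paired smear observations for each community subtype. Days dominated by Enterococcus or Staphylococcus will be assigned 0–3, their most common result. Adding morphotype points would give 4–6, but losing Lactobacillus reads does not reliably raise the score. A shift from Lactobacillus to either genus will therefore predict no category change, although individual slides may score higher. Because evidence for these rare subtypes is sparse, we will check each against blinded readings on our platform, reporting numbers of women alongside numbers of samples.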